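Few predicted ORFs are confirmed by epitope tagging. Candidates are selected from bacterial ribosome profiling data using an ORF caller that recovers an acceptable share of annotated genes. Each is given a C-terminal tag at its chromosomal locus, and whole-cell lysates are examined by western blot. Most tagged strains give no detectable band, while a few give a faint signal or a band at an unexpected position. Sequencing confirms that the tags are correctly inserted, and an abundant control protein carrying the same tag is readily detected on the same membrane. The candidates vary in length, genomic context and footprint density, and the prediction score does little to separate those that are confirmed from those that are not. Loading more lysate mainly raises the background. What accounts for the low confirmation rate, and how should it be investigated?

The likeliest explanation is that many candidates are false calls, compounded by real products that are too small or scarce for the blot. Recovering annotated genes measures sensitivity and says little about precision among novel ORFs, while an abundant control shows only that tag detection works.

- False calls or wrong frames arise from structured RNA, pauses and neighboring genes. Recheck replicate coverage, footprint lengths and exact start and stop recovery on known genes. Reselect using retapamulin or Onc112 initiation profiling if feasible.
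- Small proteins run off gels or pass through membranes. Use 16% Tricine gels, 0.2 µm PVDF and shorter transfers.
- Scarce or unstable products fall below detection. Harvest under the profiling conditions, precipitate directly with TCA, or enrich by immunoprecipitation. Try another tag or terminus if degradation is suspected.

The quickest discriminator is to tag three or four known small proteins with footprint densities like the candidates'. If these fail, fix detection first. If they appear, suspect the calls or product stability. Include an untagged strain, and trust faint or misplaced bands only if mutating the start codon removes them, since small membrane proteins often migrate anomalously.

For persistent negatives, compare translational reporter fusions with and without the start codon, which can reveal translation even when the native product never accumulates.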